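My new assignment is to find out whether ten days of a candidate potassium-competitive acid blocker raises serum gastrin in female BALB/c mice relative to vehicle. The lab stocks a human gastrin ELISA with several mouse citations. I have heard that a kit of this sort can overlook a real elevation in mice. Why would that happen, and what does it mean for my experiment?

The cause has not been settled. What is reported is that one human kit, despite earlier use on mouse serum, does not distinguish known high-gastrin mice from controls. It may lack sensitivity or specificity for gastrin in that serum. It is also possible that feeding, or breakdown of the hormone after bleeding, shrinks the group difference. I cannot assume that our kit has the problem, and its citations do not clear it.

Fortunately, I can protect the experiment without knowing the cause. I need to put a known elevation through the same collection and measurement as my samples.

I will start by requesting about four Kcnq1 knockouts and four age-matched controls from the same colony. The knockouts cannot make stomach acid, and their fasting gastrin is high. My dosed mice will not do as positive controls, because their response is the question. A spike recovery would show only that I can measure what I added.

Next, I will put all the animals on one collection protocol. They will fast overnight, their blood will go directly onto ice, and I will spin it cold and freeze the serum at −80 °C without delay. I am choosing this routine because it is workable and I can keep it uniform. Each serum gets a backup tube.

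On assay day, I will load drug, vehicle and reference sera together, plus a twofold series of one knockout serum extending into the normal range.

Then I will judge the kit. It must put the knockouts above their controls by roughly the expected margin and tell the dilution steps apart. If it does, I can believe a null for the drug. If it does not, that null is uninterpretable, and the backups go to a mouse-validated radioimmunoassay. I will switch if that separates the references, and investigate fasting, handling and the reference mice if it cannot.

I will set the dosing start date once the knockouts are available.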